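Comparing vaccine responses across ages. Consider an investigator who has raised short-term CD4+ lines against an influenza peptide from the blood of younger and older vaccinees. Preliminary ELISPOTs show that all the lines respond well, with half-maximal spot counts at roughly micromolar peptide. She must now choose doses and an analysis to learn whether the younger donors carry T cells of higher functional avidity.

It is tempting to cluster doses around the midpoint and compare EC50s. In a polyclonal line, however, that statistic describes the dominant clones. Making one responder in ten a thousand times more sensitive lowers it by only about a fifth. The change shows instead at the foot of the curve.

The series should therefore reach five logs below the midpoint, here 10 pM, with few wells spent on the plateau. Lines should be alike in expansion and specific-cell frequency. The primary measure, chosen in advance, is the endpoint: the last dilution in an unbroken run giving at least twice the no-peptide count and about five additional spots. Age groups are compared by a Mann–Whitney test, with lines that never turn negative sharing a rank.

Endpoints also fall when responses are large or backgrounds are low. An avidity claim thus requires similar backgrounds and a tail that is still evident after normalization to each line's peak. Because the approach rests on slender evidence and some antigens may produce no tail, selected lines should be titrated again.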